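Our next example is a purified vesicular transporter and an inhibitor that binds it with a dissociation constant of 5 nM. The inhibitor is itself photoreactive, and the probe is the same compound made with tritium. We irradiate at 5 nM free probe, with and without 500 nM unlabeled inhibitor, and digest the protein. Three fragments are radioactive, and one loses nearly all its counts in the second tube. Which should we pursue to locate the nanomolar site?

Competition can miss a real site when an analog binds more tightly than its weak parent, or fits into the pocket beside it. Here, however, probe and competitor are the same molecule, so they have equal affinity and compete for exactly the same positions. With probe at its dissociation constant, the expected labeling left at that site is (1 + 1)/(1 + 1 + 100), or about 2%. The usual reading is right. Set aside the two unchanged fragments, model the pocket around the protected one, and mutate its lining.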